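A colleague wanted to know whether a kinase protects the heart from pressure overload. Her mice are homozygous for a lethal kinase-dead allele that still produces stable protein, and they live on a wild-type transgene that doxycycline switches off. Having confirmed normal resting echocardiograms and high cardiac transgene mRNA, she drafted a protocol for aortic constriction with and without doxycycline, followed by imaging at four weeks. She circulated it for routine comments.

The protocol needs heterozygous transgenic littermates, on and off doxycycline, with the untreated heterozygotes as the reference. Untreated homozygotes should be analyzed as potentially deficient animals. Their abundant transcript may supply little active kinase, which must compete with the inactive form. That can sustain a resting heart and still fail fatally under load, so both proposed arms could deteriorate and hide the kinase's contribution.

Before surgery, measure total cardiac kinase protein relative to mice with no transgene. Calling that ratio R, the active share is about (R − 1)/R, provided the inactive protein's level is unchanged. A share under one half is only a warning, so examine substrate phosphorylation under load as well.

Then pilot all four arms through week four with close monitoring and humane endpoints, and schedule imaging before the frailest arm declines. Untreated homozygotes qualify as controls only if signaling, cardiac injury, and survival track the heterozygotes. This concern is extrapolated from limited evidence in liver, and her line may well pass.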